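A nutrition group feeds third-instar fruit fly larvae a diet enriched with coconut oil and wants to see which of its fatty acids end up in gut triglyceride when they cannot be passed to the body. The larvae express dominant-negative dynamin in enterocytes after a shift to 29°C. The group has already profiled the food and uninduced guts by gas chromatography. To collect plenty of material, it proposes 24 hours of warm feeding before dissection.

The detail that matters is the pairing of dynamin inhibition with a full day of feeding. Dietary fat retained at harvest equals everything absorbed, minus everything exported or consumed, summed over time. Extra hours add material only while absorption outpaces those losses.

Under this block, the gain is brief. Droplets accumulate over 3 to 6 hours, then are strongly reduced by 24. Failing uptake is a possible but untested cause. A day-old block could thus yield a depleted remnant that poorly represents the fat trapped when export stopped.

Aim for about 6 hours, and obtain more material by pooling more guts. Those timings come from qualitative images of second instars, so older larvae on coconut oil may differ. Check with Nile red at 0, 3, 6, 9, 12 and 24 hours on that diet, alongside equally warmed driver-only controls. Take the earliest time that resembles lipophorin knockdown. Then shift pools onto prewarmed food at staggered times, confirm droplets in siblings, and compare each triglyceride fatty acid with controls after normalising to polar lipid.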